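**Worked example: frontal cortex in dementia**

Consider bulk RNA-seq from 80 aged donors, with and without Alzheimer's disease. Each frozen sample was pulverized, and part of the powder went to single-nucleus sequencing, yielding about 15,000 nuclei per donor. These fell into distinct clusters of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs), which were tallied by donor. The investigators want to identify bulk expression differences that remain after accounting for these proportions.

Use the tallied proportions for all six types, OPCs included, in an ordinary adjusted regression.

Analysts often leave OPCs out of cortical models for a specific reason. When abundance is inferred from bulk expression of BRETIGEA's markers, the OPC genes show pairwise correlations of only around 0.1, and different random subsets give different estimates. Here, each proportion comes from counting individually classified nuclei from the same powder. It does not rely on markers covarying across bulk samples, so that reason for exclusion is absent.

The analysis proceeds as usual.

1. Divide each donor's count for each type by that donor's total classified nuclei. Nuclear isolation recovers some types better than others, so interpret the fractions as relative measures.

2. Filter and normalize the bulk counts. Do not regress out covariates beforehand, since they will be fitted together.

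3. Choose a reference type, because six fractions summing to one are collinear with the intercept. With neurons as the reference and RIN denoting RNA integrity, fit:

   `~ diagnosis + batch + RIN + age + sex + OPC + oligodendrocyte + astrocyte + microglia + endothelial`

4. Test the diagnosis coefficient for each gene and control the false discovery rate.

5. Inspect the fractions by group. A modestly smaller neuronal share and a larger microglial share are plausible in Alzheimer's disease, although proportions cannot establish how many cells died.

6. Repeat the fit without the fractions and compare. The simpler model tends to overstate falls in neuronal genes and rises in glial genes, while masking changes in the other direction.

The resulting genes differ between groups at comparable measured composition. The bulk model alone does not locate those differences in a particular cell type. For that question, examine expression within each cluster of the single-nucleus data, aggregated by donor, and seek confirmation in another cohort.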